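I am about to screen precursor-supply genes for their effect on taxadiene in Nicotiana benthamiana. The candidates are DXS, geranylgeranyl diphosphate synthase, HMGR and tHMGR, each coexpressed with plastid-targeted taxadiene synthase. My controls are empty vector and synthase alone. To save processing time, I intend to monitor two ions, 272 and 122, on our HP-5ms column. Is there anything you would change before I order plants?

Add a group for each candidate without taxadiene synthase, and collect full scans from m/z 30 to 300. Your present design could crown a false winner. Both reductases, tHMGR far more strongly, drive up a leaf metabolite that sits almost on top of taxadiene and produces the same 272, 257, 122 and 107 ions. Neither of your controls overexpresses a reductase, so neither would reveal the error.

Plot 218, 203, 175 and 147 alongside your two ions. If they rise early in the peak and also appear with the reductase alone, you are seeing that metabolite. Pool a synthase-only extract with a tHMGR-only extract and tune the temperature ramp, or change columns, until they separate. Then rank the genes using only the peak that matches reference taxadiene and disappears without synthase. Leave unresolved treatments unranked. Subtracting the reductase-only area would assume that the synthase has no effect on the metabolite.

Expect real gains from your other two candidates, which can supply the plastid route your synthase uses. HMGR feeds the cytosolic route.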